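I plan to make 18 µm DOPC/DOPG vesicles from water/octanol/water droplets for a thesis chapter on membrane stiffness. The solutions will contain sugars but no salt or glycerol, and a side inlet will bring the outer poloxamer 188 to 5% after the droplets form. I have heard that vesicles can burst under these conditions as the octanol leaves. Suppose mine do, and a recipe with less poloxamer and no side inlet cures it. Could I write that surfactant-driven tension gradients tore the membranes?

Your proposed cure changes two things together: how much poloxamer the droplets meet and how it reaches them. Its success would support the recipe without establishing a mechanism.

In a very similar glycerol-free system, raising poloxamer to 5% downstream destroys nearly every vesicle. The high level is probably responsible, but tension gradients and shock from the late addition are both only possible explanations. Labs also differ for unknown reasons, and another glycerol-free recipe works at 5%, so establish what your device does.

1. Put dye in the cores and a label in the lipid. Make small batches at 5% and 0.1% w/v, delivering poloxamer identically.
2. Count dye-filled, oil-free vesicles separately from oil-capped ones. Scarce vesicles, loose oil drops and a bright background together indicate rupture.
3. If both batches burst, examine osmotic balance and handling. If 5% gives enough good vesicles, keep it.
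4. If only 5% bursts, copy this entire salt-free recipe, with no downstream addition. Use 0.1% poloxamer with 0.5 M glucose outside and 0.02% with 0.5 M sucrose inside, both at pH 7.6, and 25 mg/mL 2:1 DOPG:DOPC in octanol. Make the droplet diameter 1.2 times the dewetting channel's height, and allow about 30 seconds there at roughly 1 mm/s.
5. If caps persist, slow the confined flow or increase the lipid or DOPG share. A one-minute spin at 2,000 × g rescues some remaining samples, with slightly more variation in size.

If the matched batches implicate the high level, write that rupture in your setup depended on poloxamer concentration under that delivery method. Credit the final yield to the complete recipe, and put tension gradients and addition shock in the discussion as possibilities.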